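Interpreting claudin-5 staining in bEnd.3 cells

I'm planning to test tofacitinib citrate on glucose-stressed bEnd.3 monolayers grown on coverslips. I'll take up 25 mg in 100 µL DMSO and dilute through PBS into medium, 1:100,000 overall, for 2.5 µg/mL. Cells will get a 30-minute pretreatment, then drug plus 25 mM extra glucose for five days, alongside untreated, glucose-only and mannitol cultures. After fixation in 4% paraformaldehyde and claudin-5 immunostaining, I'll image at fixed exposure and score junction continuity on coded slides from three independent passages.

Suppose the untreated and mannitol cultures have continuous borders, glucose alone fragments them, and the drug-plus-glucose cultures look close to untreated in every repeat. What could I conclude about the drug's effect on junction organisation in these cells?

I want to know what the drug-treated cells receive that the glucose-only cells don't, apart from tofacitinib. DMSO is one thing, and it can scavenge radicals and affect membranes. However, a 1:100,000 dilution leaves 0.001%, or about 140 µM, a hundredth of the usual 0.1% vehicle level. To explain the result, that trace would have to prevent nearly all the damage, despite being far outnumbered as a scavenger by the glucose and amino acids in the medium. I don't find that credible. The roughly 5 µM citrate and a small volume of PBS are similarly negligible.

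Next I wonder whether the delivered dose matches the calculated one. The arithmetic holds, since 250 mg/mL diluted this way gives 2.5 µg/mL, about 5 µM of the citrate salt. But the stock is about 0.5 M and may well not dissolve fully, or may precipitate on entering PBS. That would make the exact dose uncertain, most likely lower than intended. It could explain a failure to protect, but it wouldn't manufacture protection in every passage. A clear 25 mg/mL stock diluted 1:10,000 would ease this while leaving only 0.01% DMSO.

The remaining comparisons look fair to me. Equimolar mannitol leaves the borders intact, so osmolarity alone doesn't explain the fragmentation, and fixation and imaging are shared across groups.

I would conclude that tofacitinib largely prevents the glucose-induced disruption of junctional claudin-5 organisation in these bEnd.3 cells, at a nominal 2.5 µg/mL. Matching the vehicle would be tidy, but I wouldn't expect it to change the result. Because the drug was present before the glucose, I'd describe the effect as preservation of junction continuity, leaving barrier tightness and the JAK mechanism to separate measurements.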